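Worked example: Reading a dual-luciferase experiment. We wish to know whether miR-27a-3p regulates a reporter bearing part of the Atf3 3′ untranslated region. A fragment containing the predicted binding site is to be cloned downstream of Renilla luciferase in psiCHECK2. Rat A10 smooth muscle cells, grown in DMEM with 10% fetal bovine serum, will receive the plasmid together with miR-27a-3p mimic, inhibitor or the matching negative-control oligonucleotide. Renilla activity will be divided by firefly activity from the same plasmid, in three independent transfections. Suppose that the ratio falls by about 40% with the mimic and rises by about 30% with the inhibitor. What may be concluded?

Because the fragment sits in the Renilla transcript, repression should lower your ratio, and relief of repression should raise it. Firefly on the same plasmid corrects for delivery and cell number.

A mimic could depress expression nonspecifically, but to explain your result it would have to lower Renilla 40% more than firefly, relative to a matched control oligonucleotide. The inhibitor would then need a separate artefact in the opposite direction. That combination is unlikely, and the reciprocal response is much more simply explained by miR-27a-3p activity.

The miRNA could also act through vector sequence or an intermediate regulator. Either would have to produce a sizeable Renilla-selective effect, which is less likely than action through the predicted site you inserted, although these data do not map the interaction.

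You can conclude that miR-27a-3p negatively regulates this Atf3 3′ UTR reporter in A10 cells, and the rise with inhibitor indicates that endogenous miRNA already restrains it. The sizes are plausible for a single site. To claim direct action at that site, show that a seed mutant loses both responses. To extend the claim to Atf3 itself, measure its endogenous mRNA or protein.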